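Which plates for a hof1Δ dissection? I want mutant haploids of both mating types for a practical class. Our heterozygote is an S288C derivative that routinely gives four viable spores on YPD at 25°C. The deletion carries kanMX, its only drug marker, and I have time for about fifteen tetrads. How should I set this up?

Best answer: Identifying mutants will be easy, since nothing else in the strain confers G418 resistance.

Recovering a fragile mutant does raise the question of medium, because richer food can make a mild temperature lethal in a susceptible strain. In W303, hof1Δ spores die on YPD at 25°C for unknown reasons, so they must be germinated and kept on fully supplemented synthetic glucose medium, where most grow.

That problem depends on background, and four viable spores per tetrad means that both mutant spores already survive on YPD in yours. Dissect your fifteen tetrads onto YPD, incubate at 25°C, and replica-plate to YPD with G418. Test the resistant segregants for mating type, and maintain them on YPD as usual.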